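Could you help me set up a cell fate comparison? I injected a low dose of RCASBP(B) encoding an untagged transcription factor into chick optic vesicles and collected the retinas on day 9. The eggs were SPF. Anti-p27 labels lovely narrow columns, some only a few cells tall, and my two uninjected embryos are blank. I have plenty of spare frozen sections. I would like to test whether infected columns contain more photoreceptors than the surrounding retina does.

First establish which columns are infected. SPF embryos often make p27 from endogenous proviruses, sometimes in little columns just like yours. Counting those would mix uninfected cells into your infected group and could hide an effect. Flockmates differ, so two blank embryos say little about the others, and adding p19 would only label the same cells.

1. Stain your spare sections with antiserum specific to subgroup B envelope. The endogenous loci belong to subgroup E. If you cannot obtain it, use an in situ probe against the B-specific regions of gp85.
2. Titrate on known infected and uninjected retina. Uninjected tissue that stains for p27 is the best control and should be envelope-negative. With chicken antiserum, include a secondary-only slide, because anti-IgY may bind the embryo's own antibodies.
3. Outline columns from the envelope signal alone.
4. Confirm separately that they express your transcription factor.
5. Compare photoreceptor fractions inside and outside those outlines within each retina, treating embryos as the replicates. Analyze empty-vector retinas in the same way.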